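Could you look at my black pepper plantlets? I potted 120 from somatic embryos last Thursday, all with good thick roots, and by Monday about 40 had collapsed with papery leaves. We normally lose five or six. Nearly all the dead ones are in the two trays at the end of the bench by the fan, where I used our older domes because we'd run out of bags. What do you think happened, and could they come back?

They most likely dried out. Plantlets fresh from culture control water loss poorly, and a fan blowing across leaky domes can desiccate them within hours. Soft, dark stem bases would instead suggest damping off from the reused domes.

Those with firm green stems and sound roots may reshoot in two to four weeks.

1. Move both trays away from the fan, into shade, and bag them or tape the domes shut.
2. Trim dead leaves and discard anything mushy. If you find rot, repot the rest in clean mix.
3. Keep the mix just moist, since leafless plants drink little, and withhold fertiliser.
4. Once new leaves appear, vent gradually over two weeks.

Next time, disinfect the domes and check for condensation each morning. A clear dome among fogged ones is probably leaking.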